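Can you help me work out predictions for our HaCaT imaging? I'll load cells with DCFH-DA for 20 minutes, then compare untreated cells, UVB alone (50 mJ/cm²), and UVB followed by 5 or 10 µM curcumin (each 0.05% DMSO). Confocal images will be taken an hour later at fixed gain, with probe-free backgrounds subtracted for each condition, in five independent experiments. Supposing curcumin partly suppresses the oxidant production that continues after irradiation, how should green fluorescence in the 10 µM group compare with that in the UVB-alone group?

Oxidation of the trapped probe to fluorescent DCF is effectively irreversible, so the image records what formed during irradiation plus what formed over the following hour, less leakage. Curcumin added afterwards can reduce only the second contribution. If, for illustration, half the UVB-induced signal arises afterwards and curcumin halves that part, the induced signal falls by a quarter.

The solvent deserves a look because 0.05% DMSO is about 7 mM, some 700 times the curcumin concentration, and it scavenges hydroxyl radicals. With a rate constant of roughly 7 × 10⁹ per molar per second, it removes them at about 5 × 10⁷ per second, against roughly 10⁹ per second or more for cellular constituents. It would therefore intercept only a few percent, and it does little to the peroxide-dependent reactions that drive much probe oxidation. Even if the UVB-alone group lacked vehicle, that would be too little to mimic a substantial effect.

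Probe exhaustion could hide a difference if irradiation oxidised nearly all of it. A dose of 50 mJ/cm² is roughly 8 × 10¹⁶ photons per cm², which for an absorption cross-section of order 10⁻¹⁷ cm² gives about one excitation per probe molecule. Only a small fraction of excitations should yield DCF, so most of the probe should remain available. Leakage over the hour will dim both groups.

Curcumin also fluoresces green, but the probe-free background for each condition removes that contribution. Its absorption of the excitation light is negligible across a cell a few micrometres thick, roughly a percent even if it accumulates a hundredfold.

Background-corrected green fluorescence should therefore be lower with 10 µM curcumin than with UVB alone, and probably still above that of untreated cells. The percentage drop will tend to understate the suppression of ongoing oxidant production, because DCF formed before curcumin was added still contributes.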